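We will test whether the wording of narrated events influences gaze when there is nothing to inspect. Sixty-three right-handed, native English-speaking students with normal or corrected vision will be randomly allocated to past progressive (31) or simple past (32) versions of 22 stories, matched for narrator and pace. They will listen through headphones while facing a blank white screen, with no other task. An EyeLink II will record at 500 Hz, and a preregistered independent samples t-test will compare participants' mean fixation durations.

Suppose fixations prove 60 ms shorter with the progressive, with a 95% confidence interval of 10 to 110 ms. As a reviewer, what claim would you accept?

Let's sit in the participant's chair. We are fitted with the tracker, calibrated, and left listening before a white screen. Our eyes wander at their habitual pace, and each of us hears only one version. Could naturally short fixators have gathered in one group? They could by chance, but allocation was random, and that variation is already in the interval. The standard error is about 25 ms, so we would need an imbalance of 2.4 standard errors, which occurs roughly 2% of the time without an effect.

As the minutes pass, we may tire or stare. Both groups have the same narrator, pace and screen, however, and the progressive's few extra syllables are unlikely to add enough fatigue to shift a whole-session mean by 60 ms. Gaze is recorded during listening, so the response has no delay in which to fade.

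We would accept that progressive wording of these stories shortened mean fixation duration relative to simple past wording in these listeners, with nothing to inspect, by an estimated 60 ms (95% interval 10 to 110 ms). The size is imprecise, and mental simulation of ongoing action remains a possible explanation that this comparison does not establish.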